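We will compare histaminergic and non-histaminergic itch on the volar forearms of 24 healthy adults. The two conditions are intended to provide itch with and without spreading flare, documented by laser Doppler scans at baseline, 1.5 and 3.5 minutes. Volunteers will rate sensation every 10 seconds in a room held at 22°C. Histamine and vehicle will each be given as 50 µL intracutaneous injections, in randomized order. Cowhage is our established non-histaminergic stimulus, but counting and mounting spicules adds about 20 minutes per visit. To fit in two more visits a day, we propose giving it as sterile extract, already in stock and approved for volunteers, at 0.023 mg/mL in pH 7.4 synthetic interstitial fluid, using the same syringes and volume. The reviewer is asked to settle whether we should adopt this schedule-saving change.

Twenty minutes a visit is worth saving, and identical syringes would improve blinding, so let's see what else we would be changing. The extract is sterile and approved, which deals with permission. Its fluid is at pH 7.4, so acid stinging is unlikely. Needle trauma and a 50 µL bleb can raise local blood flow, but our vehicle injection shares both, so we can account for them. The room temperature is common to every condition.

The harder comparison is between the injected extract and the spicules whose reputation it would inherit. A spicule leaves a minute amount of protease at a point around the epidermal nerve endings, and that is the stimulus we know to give itch with little or no spreading flare. An injection spreads protease and other soluble plant material through the dermis, among mast cells and vessels. If it activates those mast cells, they will release histamine, and our non-histaminergic condition could acquire both a flare and a histaminergic itch. A broader deposit might also recruit the fibers that drive the axon reflex, or give more sting than itch.

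Could 0.023 mg/mL be too dilute to do that? Possibly, but we have no dose response for this route, and approval for volunteers says nothing about selectivity. Could we subtract the vehicle response? That would remove the effect of the needle and fluid, while leaving anything the extract does to mast cells. The Doppler scans would reveal a flare, but they would not restore the contrast we recruited 24 people to measure. Validating the extract with and without an antihistamine would take extra visits, eating into the saving.

We cannot say that the extract will cause flare, but I am confident that we lack grounds to treat it as equivalent. We should decline the change and keep the spicules, counting and mounting them before volunteers arrive to recover what time we can.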